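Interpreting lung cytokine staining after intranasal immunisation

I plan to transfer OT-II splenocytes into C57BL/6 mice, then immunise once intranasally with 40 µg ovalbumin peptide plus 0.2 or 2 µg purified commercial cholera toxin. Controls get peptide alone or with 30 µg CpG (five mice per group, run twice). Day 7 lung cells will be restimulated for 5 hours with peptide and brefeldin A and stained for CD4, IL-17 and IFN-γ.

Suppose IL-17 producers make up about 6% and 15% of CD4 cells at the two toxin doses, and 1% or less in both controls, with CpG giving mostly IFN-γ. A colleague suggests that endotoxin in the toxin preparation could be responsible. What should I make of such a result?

Take it as good evidence that cholera toxin acts as a dose-dependent, Th17-promoting adjuvant by this route. Endotoxin is very unlikely to account for it.

Your colleague's idea is reasonable in principle, since inhaled lipopolysaccharide can support Th17 priming, but the amounts are wrong. Even if the purified toxin were 0.1% endotoxin by weight, a generous allowance, the mice would receive about 0.2 ng at the low dose and 2 ng at the high one. Airway adjuvant doses of lipopolysaccharide are roughly 100 ng to 10 µg, with the lower end tending to favour Th2 responses. To explain 6% IL-17 producers after one exposure to 200 ng of toxin, the preparation would have to be grossly contaminated. The lot's endotoxin specification should be enough to reassure your colleague.

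The controls support this reading. Peptide alone shows that the antigen and anything accompanying it are insufficient. CpG signals through a different receptor from lipopolysaccharide, but its IFN-γ response shows that strong innate stimulation does not automatically produce IL-17 in your system. The toxin also has a well-established mechanism of its own, raising cyclic AMP in dendritic cells and favouring Th17-polarising signals.

Provided both runs agree, report that the toxin raised IL-17 producers after peptide restimulation from 1% or less to about 6% and 15% of lung CD4 cells, whereas CpG favoured a Th1 response.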